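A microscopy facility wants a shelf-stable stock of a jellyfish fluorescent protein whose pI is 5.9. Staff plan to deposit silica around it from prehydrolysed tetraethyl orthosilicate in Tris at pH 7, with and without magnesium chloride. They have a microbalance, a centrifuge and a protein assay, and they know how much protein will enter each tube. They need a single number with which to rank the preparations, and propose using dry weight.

Dry weight is the sum of trapped protein, silica, salts and residual water. One weighing cannot separate these terms, so magnesium can win the ranking while leaving most protein uncaptured.

Protein mass, however, is conserved. Input I divides into trapped protein P, supernatant protein S and wash protein W. Since I = P + S + W, the useful score is P/I = 1 − (S + W)/I.

Next, the candidates must include one likely to score well. In Tris at pH 7, acidic proteins may yield almost no collectable powder, even when linked to a basic domain, probably because they attract negative silica weakly. Plain 50 mM glycine at pH 7.4 can bring capture close to complete. That has been established for very few proteins, so measure it here.

Set up 1 mL at 1 mg/mL in glycine alone, Tris, and Tris with 20 mM calcium chloride, each with a protein-free blank. Add precursor at 1:50 and track the weakly buffered glycine's pH. An hour later, pellet at 14,500 × g, rinse with water, and assay S and W. Take the highest score forward.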